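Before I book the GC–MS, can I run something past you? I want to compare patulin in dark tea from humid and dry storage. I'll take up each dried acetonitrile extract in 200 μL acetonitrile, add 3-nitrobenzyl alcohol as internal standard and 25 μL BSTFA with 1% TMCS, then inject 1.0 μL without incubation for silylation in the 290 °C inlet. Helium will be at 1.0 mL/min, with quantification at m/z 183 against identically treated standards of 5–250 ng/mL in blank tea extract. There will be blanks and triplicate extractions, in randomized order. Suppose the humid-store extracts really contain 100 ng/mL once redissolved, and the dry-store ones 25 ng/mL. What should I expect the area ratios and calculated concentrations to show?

Your signal comes from a fragment of silylated patulin, so the first thing to consider is whether enough derivative forms without incubation. Patulin has one accessible hydroxyl, and BSTFA with TMCS reacts quickly in a 290 °C inlet. Your 25 μL supplies roughly 90 μmol of reagent against about 0.1 nmol of patulin. Tea components will consume much more than patulin does, but a few milligrams of hydroxyl-rich residue should still leave an excess if the extract is properly dry. Conversion also need not be complete, because your matrix standards undergo the same reaction and the internal standard helps correct injection variation. Erasing the difference would require a fourfold lower yield specifically in the humid-store extracts, which is unlikely after drying.

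The other question is what would give m/z 183 if patulin were absent. Silylated hydroxymethylfurfural does, and it could vary with storage, but it should elute well before the patulin derivative on an ordinary nonpolar capillary column. Your blank tea extract will show the background at the relevant retention time, and recording m/z 226 as a qualifier will check identity in the stored samples. Without patulin, you should see an internal standard peak and essentially nothing at patulin's position. With it, you are injecting roughly 90 and 22 pg, both reasonable for splitless injection with selected-ion monitoring.

You should therefore expect the humid-store patulin-to-internal-standard area ratios to be about four times the dry-store ratios, allowing for any small calibration intercept. The calculated concentrations should be near 100 and 25 ng/mL, with somewhat more relative scatter at the lower level. The dilution by BSTFA cancels because the standards receive it too. I would book the instrument and run the method as planned.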